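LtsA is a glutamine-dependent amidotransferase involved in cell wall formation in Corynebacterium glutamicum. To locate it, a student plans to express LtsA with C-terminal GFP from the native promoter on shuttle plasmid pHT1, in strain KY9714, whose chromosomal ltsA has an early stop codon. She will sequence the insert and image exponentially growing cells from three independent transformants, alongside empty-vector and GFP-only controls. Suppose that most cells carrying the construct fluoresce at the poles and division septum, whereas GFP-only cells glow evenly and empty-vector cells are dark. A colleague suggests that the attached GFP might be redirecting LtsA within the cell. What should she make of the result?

Let's start with what each comparison removes. The dark empty-vector cells exclude autofluorescence. The even GFP-only signal tells us that GFP has no attraction of its own to poles or septa, and that cell geometry isn't creating the pattern. For the tag to redirect LtsA, we would need some new property of the fusion.

The best candidate is aggregation. A large fusion can misfold where free GFP stays soluble, and aggregates collect in nucleoid-free spaces, including poles, so that error would not cancel against our control. However, it would have to dominate the signal in most exponentially growing cells and reproduce the septal pattern too. We would usually expect aggregates to form uneven, rounded blobs, especially under strong expression. Here we have the native promoter, and although plasmid copy number may raise the dose, nothing described suggests heavy overproduction. Aggregation is the less likely reading.

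Could the tag instead disrupt the protein's normal interactions? In this amidotransferase family, the sensitive end is the N-terminus, which carries the catalytic cysteine, and we have left that free. Masking a targeting surface would also more readily give diffuse fluorescence than a new, specific address. Meanwhile, C. glutamicum builds its wall at the poles and septum, exactly where we see this wall-forming enzyme, and there is no full-length untagged LtsA competing for those sites.

So she should read the result as good evidence that LtsA concentrates at the sites of wall growth, with redirection by GFP an unlikely explanation. Her strain offers a convenient supporting check: we can ask whether the fusion rescues the mutant's lysozyme sensitivity and temperature-sensitive growth, compared with empty vector. Rescue would show that the fusion is functional and strengthen the localisation, although it would not prove that every fluorescent molecule is correctly placed.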